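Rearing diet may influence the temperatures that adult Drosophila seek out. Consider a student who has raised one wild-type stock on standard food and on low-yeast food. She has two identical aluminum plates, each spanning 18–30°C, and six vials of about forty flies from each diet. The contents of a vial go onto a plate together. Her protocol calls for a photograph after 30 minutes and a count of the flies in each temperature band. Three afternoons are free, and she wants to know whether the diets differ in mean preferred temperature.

A half-hour wait is wasteful when each fly is tested alone. A solitary fly settles in about three minutes, so a longer trial adds little, while the growing queue pushes testing into later hours, when flies prefer more warmth.

Here, however, forty flies share the plate. This is a group assay, the design for which the customary 20–30 minutes was established, and the quick settling of lone flies is no reason to shorten it. Nor is there a long queue, since twelve vials on two plates need only six rounds. The student should follow her protocol as written.

1. Let both gradients equilibrate, and map the temperature bands with a contact probe. Keep the lighting steady, the room near 25°C and the humidity at 50–65%.
2. Reserve the same two hours on each afternoon. Two rounds, with ten minutes of handling apiece, take 80 minutes and fit comfortably.
3. Run one vial from each diet side by side in every round, swapping plates between rounds. Neither the hour nor the plate can then masquerade as a diet effect.
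4. Release the flies and leave them undisturbed for the full 30 minutes.
5. Take the photograph and count the flies in each band.
6. Remove all the flies, clean the plates and recheck the gradients before reloading.
7. Calculate each vial's mean preference by multiplying the count in each band by its midpoint temperature, adding the products and dividing by the total count.
8. Subtract the standard-food mean from the low-yeast mean within each round. Report the average of the six differences with its 95% confidence interval.

The vial is the unit of replication, because flies that share a vial and a plate are not independent. This ordinary analysis answers her question directly.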